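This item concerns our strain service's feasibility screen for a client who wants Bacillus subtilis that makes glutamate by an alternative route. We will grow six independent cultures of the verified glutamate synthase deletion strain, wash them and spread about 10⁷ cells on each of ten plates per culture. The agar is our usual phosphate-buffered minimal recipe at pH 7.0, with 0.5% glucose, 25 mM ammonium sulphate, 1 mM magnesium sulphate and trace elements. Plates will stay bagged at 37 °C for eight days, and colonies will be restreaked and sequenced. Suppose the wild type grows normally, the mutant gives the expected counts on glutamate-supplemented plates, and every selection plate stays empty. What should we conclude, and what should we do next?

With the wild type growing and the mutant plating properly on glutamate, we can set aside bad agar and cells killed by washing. Correctly made agar may still be unsuitable for the mutant we hope to find. Would a replacement pathway work at the substrate level that suits the native one? Glutamine synthetase and glutamate synthase use ATP to assimilate even scarce ammonium. A bypass would probably borrow a degradative enzyme and run it backwards, which could take far more substrate. Useful mutants might thus already be among our 6 × 10⁸ cells, yet unable to form colonies on 50 mM ammonium. This is only a suspicion, but if it is correct, more cells or mutagenesis on the same agar could fail for the same reason.

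Our next step is to plate the six cultures on a series running from the present 25 mM ammonium sulphate up to about 150 mM, again for eight days. We will check wild-type tolerance at every level and restreak colonies at the concentration where they appeared before sequencing. Meanwhile, the client should hear only that this particular recipe yielded no bypass.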